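Can you carry an identification rule into new surroundings? Take the surface markers that define dendritic cells. They serve in mouse small intestine, but the colon contains macrophages that satisfy the same rule, and your count comes out too high.

Or take LysM-EGFP mice, whose neutrophils normally glow brighter than their monocytes. In a spleen with established Listeria infection, these immune cells glow much alike. In each case, the new setting supplies another population that passes the test.

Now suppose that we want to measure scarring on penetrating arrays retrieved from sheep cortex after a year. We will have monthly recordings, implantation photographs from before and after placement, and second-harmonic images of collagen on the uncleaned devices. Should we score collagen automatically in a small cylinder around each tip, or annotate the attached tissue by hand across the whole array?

The cylinders rely on one signal after removal has rearranged the specimen, so they will accept any newcomer that shares it. Collagen is our marker, scar our intended population, and pia our macrophage or monocyte. Normal pia can be dragged onto the tips of human arrays during removal. We should suspect that in sheep, where it would make the implant look more fibrotic than it was.

Take the whole-array view. Immunologists can add another stain, but our second identifier is the vessel pattern. Trace it from the tip side, mirror it, and register it to the pre-placement photograph using the electrode grid. Original pia should follow the photographed paths. Then ask whether those electrodes recorded large spikes, even late on. If so, displaced pia is favoured over failed penetration. If not, that question stays open. Either way, keep the matched tissue out of your fibrosis score.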